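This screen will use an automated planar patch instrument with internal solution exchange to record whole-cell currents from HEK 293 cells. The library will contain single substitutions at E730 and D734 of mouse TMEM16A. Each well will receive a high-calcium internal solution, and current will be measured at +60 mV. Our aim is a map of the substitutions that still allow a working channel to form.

Wells without a calcium response will need a second activator before they are mapped. In inside-out patches at +60 mV, D734R gives nothing in 10 mM calcium yet opens robustly in millimolar cadmium. A calcium-only screen could therefore discard channels that reach the surface and conduct.

That behavior is established in excised patches, and its transfer to automated whole-cell recording is unproven. We will start with cadmium and first confirm that internal delivery opens wildtype on this instrument.

The test solution will contain 10 mM CdCl₂, 140 mM NaCl and 10 mM HEPES at pH 7.2. It will contain no chelator, and any EGTA from earlier solutions will be flushed out. The full concentration matters because wildtype is about a thousandfold less sensitive to cadmium than to calcium. We will count currents at +60 mV that reverse on washout and are missing from untransfected cells.

Cadmium responders will be mapped as functional, and constructs silent in both ions as unresolved. If the wildtype check fails, we will move the cadmium test to manual inside-out patches.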